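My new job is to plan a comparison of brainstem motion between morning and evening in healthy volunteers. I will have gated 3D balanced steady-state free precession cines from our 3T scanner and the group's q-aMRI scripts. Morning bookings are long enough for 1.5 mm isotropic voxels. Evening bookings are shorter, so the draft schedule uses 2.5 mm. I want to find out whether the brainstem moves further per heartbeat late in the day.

My instinct says that large voxels blur small movements, so any evening increase would be all the more convincing. That instinct is backwards for this algorithm on these images. Beyond about 1.8 mm, the displacement estimates go up. I could get an evening rise from brains that behave identically all day.

Could I fix it in the scripts? Padding both volumes to one matrix and smoothing over equal distances would leave the increase in place. Tissue mixing with fluid inside each voxel is probably responsible, though I don't need to settle the cause to plan around it. I also have no established figure for the increase, so I have nothing to divide by.

The real work is therefore in the booking. I need a single isotropic resolution between 1.2 and 1.8 mm at both times of day, with the script settings frozen. I'll calculate each person's evening minus morning apparent displacement from those matched scans only.

I'll ask whether 1.8 mm fits the evening slot. If so, mornings move to 1.8 mm too. Otherwise I'm requesting longer evenings.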